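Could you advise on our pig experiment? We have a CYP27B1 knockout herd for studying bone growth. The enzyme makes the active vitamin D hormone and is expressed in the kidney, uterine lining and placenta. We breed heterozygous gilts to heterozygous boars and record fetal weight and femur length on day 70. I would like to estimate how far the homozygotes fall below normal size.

Each measurement arises from a fetus's own genes plus a pregnancy shared with its litter. Altered hormone supply could stunt even your wild types, making the homozygotes' deficit look misleadingly small. That is only a possibility in your herd, so test it.

Alongside your next carrier matings, breed wild-type herdmates together, using gilts of similar age. Calculate homozygote minus wild-type littermate, then wild-type littermate minus fetus of wild-type parents. The sum is your departure from normal. Never merge the wild-type groups, and count gilts as the replicates when comparing crosses.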